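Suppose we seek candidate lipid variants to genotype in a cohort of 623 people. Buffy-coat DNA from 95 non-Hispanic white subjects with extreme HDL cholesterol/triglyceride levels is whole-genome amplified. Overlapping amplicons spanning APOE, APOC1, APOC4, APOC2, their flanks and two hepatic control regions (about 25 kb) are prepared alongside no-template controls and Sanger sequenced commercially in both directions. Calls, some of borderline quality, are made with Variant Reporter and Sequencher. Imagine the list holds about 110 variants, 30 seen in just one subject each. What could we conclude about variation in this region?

Let's start with what Sanger calling handles best, which is a clean, single template. We are instead seeking heterozygous second peaks in amplified DNA from a GC-rich, repeat-rich region, where background peaks and co-amplified related sequences can mimic variants. Polymerase errors during genome amplification worry us less, because ample starting DNA dilutes each one.

We read about 2.4 million positions, so just one false call per 100,000 would yield roughly 24 variants, mostly singletons. Reading both strands should put clean calls well below that rate, but borderline calls lack that assurance. Both programs inspect the same traces, and no-template controls reveal only contamination.

Are the totals suspicious? For 190 chromosomes, 110 sites in 25 kb is ordinary human diversity, and a simple neutral model predicts roughly 20 singletons, with population growth adding more. Thirty is plausible, but would look equally plausible if ten were false.

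We can conclude that we have about 110 candidates, most probably real, with some artifacts likely among the borderline singletons. We cannot yet give a true rare-variant count or link these variants to lipid levels. We should confirm singletons and borderline calls by fresh PCR from unamplified DNA, and include the original carriers when genotyping the 623.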